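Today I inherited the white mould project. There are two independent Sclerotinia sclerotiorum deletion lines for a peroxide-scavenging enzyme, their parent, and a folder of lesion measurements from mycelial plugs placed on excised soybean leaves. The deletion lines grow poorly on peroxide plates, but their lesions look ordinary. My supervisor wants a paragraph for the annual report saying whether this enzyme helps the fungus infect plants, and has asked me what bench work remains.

What I have so far describes one cut tissue. In Botrytis, detached tomato leaves can mask detoxification defects that show on attached leaves of other species. If something similar happens here, more soybean replicates would only sharpen a misleading answer. The Botrytis evidence is limited, and I cannot assume that its host ranking transfers, so I need a pilot.

First, I will check that both deletion lines grow normally without stress and behave alike. A generally feeble fungus would tell me little about detoxification.

Next comes the part that matters most. I will test every strain at the same time on attached soybean, bean and Arabidopsis leaves, with excised soybean alongside. Having soybean both ways lets me distinguish detachment from species. I will plan three runs, five plants per host and at least three inoculations per plant and strain, using extra plants if small leaves require it.

My inoculum is mycelium, so the Botrytis spore recipes do not apply. I will cut equal plugs from colony margins of equal age and use the pilot to choose a scoring time before lesions reach the leaf edges.

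I will subtract the plug footprint from each infected area, divide by the parent's mean for that host and run, and record how often lesions form. My model will contain strain, host and strain × host, accounting for run and plant. A supported interaction means reporting effects host by host.

If a defect appears on Arabidopsis, I will compare normal plants with an RBOHD activation-impaired line, avoiding the knockout's altered growth and hormones. The parent might benefit too, so I need R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with a confidence interval. R convincingly above one would implicate the host burst, even with incomplete rescue.

For now, my paragraph will say only that no defect was detected on excised soybean.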